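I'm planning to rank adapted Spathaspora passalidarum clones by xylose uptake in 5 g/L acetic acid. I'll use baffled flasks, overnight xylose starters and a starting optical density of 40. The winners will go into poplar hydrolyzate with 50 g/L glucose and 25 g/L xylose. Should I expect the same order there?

Your flasks let cells begin at full readiness, whereas the real job may make them retool under stress. Gentle tests tend to flatten differences that appear only when a system is pushed, much as slow pacing hides patches of heart muscle that falter at rapid rates.

The push you've left out is moving from glucose to xylose in acid, so clones that do it well could rank too low.

In Scheffersomyces stipitis, starter sugar can flip the order, possibly because adaptation improves that move. I can only suspect it in your species, so grow every clone and the parent on both sugars separately, at 50 g/L. Harvest while sugar remains, wash, and include the lag when calculating uptake. If the two lists differ, prefer the glucose-grown one and verify it in poplar hydrolyzate.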